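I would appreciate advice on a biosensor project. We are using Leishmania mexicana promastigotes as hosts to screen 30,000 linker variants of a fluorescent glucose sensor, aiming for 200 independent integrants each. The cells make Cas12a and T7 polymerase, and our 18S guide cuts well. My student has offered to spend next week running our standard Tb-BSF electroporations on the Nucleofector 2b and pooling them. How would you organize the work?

Plan on six cuvettes from the Lonza Basic Parasite Nucleofector kit, plus spares. Good cutting alone leaves you short, because Tb-BSF is about 20-fold less efficient with identical instrument settings. Load each supplied cuvette with 10⁸ cells in 100 µL of kit reagent, add 10 µg of linearized donor and 10 µg of crRNA template together in 20 µL, and run X-001 once. Roughly 1% should become transfectants, giving six million altogether. Independent confirmation of that rate is limited, so have your student measure it by limiting dilution from one cuvette first.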